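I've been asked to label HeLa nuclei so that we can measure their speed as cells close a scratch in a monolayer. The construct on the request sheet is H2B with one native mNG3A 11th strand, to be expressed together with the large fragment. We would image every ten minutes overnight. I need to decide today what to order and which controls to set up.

Does the strand need changing? I would worry if I were stringing native mNG3A strands together for extra brightness, since four on H2B in HeLa give only about a third more than one. That is when trimming the tails and screening aspartate endings earns its cloning time.

The sheet specifies one copy, however. I am not asking repeats to amplify anything, and a lone native strand with its large fragment is nearly as bright as the intact protein. That is a sensible label for finding the centre of a nucleus, so a variant screen would only delay the job.

What I need is the routine preparation. I'll verify the reading frame, co-express the two parts, and confirm that the green signal sits on chromatin. A well with the large fragment alone will give me the background. Then I'll set an exposure that lets the tracker follow nuclei without much bleaching overnight.

I'm ordering the single native strand exactly as requested and booking the microscope.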